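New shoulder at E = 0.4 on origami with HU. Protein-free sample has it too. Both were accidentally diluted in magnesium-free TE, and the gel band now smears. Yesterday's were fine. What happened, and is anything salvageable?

The TE has almost certainly made your origami partly fall apart. Its tightly packed helices need magnesium to screen their repulsion, and the dilution lowered the magnesium while the EDTA bound up what remained. That explains both the smear and the shoulder, and the protein-free sample shows that HU is not the cause.

I would discard those dilutions and leave today's data out of the analysis, since even the main peak may contain damaged structures. Any stock that never saw TE should be fine. Dilute it into yesterday's buffer, typically with 10 to 12.5 mM MgCl2, and check that the protein-free shoulder is gone before adding HU. If it persists, run the stock on a cooled 1.5% agarose gel with about 11 mM magnesium in both gel and running buffer, and fold a new batch if that smears too.

Adding magnesium back will not reliably repair the damage, because lost staples are too dilute to rebind. If the material is precious, you can concentrate the protein-free sample, restore the magnesium, add a roughly tenfold excess of staples including the labelled strands, then repeat the folding ramp and purify. At picomolar concentrations, starting again is easier.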